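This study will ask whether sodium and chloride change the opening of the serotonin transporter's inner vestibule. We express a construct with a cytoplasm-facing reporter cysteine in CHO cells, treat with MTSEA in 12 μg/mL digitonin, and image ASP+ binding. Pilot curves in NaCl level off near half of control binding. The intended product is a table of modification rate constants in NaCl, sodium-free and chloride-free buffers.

Titrate digitonin until it no longer limits inhibition, and confirm that binding survives, before fitting any rate. Inhibition is the fraction of transporters modified multiplied by the fractional effect of modification. The pilot could mean that every transporter lost half its binding, or that half were never reached. MTSEA is called permeant, but even millimolar amounts can leave an internal cysteine untouched. Fitting the present curves could therefore assign a delivery limit to the protein.

1. We will test 0, 10, 15, 25, 35 and 50 μg/mL digitonin, each with 1 μM to 5 mM MTSEA for five minutes. A dose borrowed from another cell line may not suit ours.

2. After washing, we will image 10 μM ASP+ at the plasma membrane, exclude intracellular fluorescence, and subtract the signal remaining with 10 μM fluoxetine. Each curve will be normalized to MTSEA-free cells given the same digitonin dose.

3. We will adopt the lowest dose giving maximal inhibition with binding preserved. Detergent alone should nearly abolish APP+ accumulation while leaving roughly half or more of the ASP+ signal, confined to the membrane. We will consider residual binding a property of modified protein only if neither more detergent nor more reagent reduces it.

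4. We will test the parent lacking the cysteine at that dose. Some inhibition is acceptable if its rate is negligible beside the mutant's.

5. We will collect new MTSEA curves in the three buffers. Ions will differ only during modification, and all cells will be washed into one assay buffer, so that direct ionic effects on binding do not enter the comparison.

6. We will tabulate k = ln(2)/(t × IC50), using 300 seconds and molar IC50 values, along with each rate relative to NaCl.

A higher rate will be read as suggesting a more open vestibule, as reported by this one position.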